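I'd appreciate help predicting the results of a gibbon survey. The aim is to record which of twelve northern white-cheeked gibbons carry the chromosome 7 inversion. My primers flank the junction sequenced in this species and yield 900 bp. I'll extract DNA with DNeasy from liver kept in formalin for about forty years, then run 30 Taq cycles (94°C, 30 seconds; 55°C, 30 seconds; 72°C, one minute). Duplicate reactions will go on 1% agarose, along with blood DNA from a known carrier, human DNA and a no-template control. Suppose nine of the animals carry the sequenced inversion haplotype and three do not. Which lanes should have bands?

Let's follow the junction from liver to gel. In nine animals it starts out present, and to get a band we need some molecules with both primer sites and all 900 bases between them intact and copyable.

First, those molecules spend forty years in formalin. Formaldehyde crosslinks DNA to protein and modifies bases, and the solution tends to acidify, promoting depurination and strand breaks. Next we digest and run the DNeasy column. Much of the crosslinked DNA stays with the debris, the smallest pieces wash through, and we elute a little damaged DNA, roughly 100 bases long or less for the most part. We would need an appreciable fraction spanning 900 bases, and we expect essentially none. Taq stalls at remaining lesions, and extra cycles cannot supply a missing template.

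Could primer mismatch also hide carriers? That is unlikely, since the junction was sequenced in this species and our nine carry that haplotype. Our blood control, meanwhile, never went through formalin, so its success tells us nothing about the liver DNA.

We should expect a 900 bp band only in the known carrier's duplicate lanes. All twelve liver samples will most likely be blank, including the nine carriers, as will the human and no-template lanes. Those blanks cannot be scored as non-carriers. We should use fresh or frozen material if possible. Otherwise, we need an extraction with crosslink reversal and roughly 60–100 bp assays across both the inverted and ancestral junctions, with a similarly sized single-copy control. If that control fails, the animal remains untyped.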